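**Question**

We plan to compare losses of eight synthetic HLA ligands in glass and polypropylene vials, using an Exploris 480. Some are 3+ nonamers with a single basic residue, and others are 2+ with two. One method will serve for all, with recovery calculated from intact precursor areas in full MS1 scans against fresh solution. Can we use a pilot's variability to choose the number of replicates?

**Best answer**

Running unlike ions through one method can disadvantage some, and a pilot would then exaggerate their noise. Aptamer sensors have a comparable problem, where one screening temperature can silence a DNA strand that binds well.

In targeted peptide work, the setting at fault is HCD collision energy. Ions with more charges than Arg, Lys and His residues, like your 3+ nonamers, can give their best five fragments in the mid-teens, about half the default of 30.

But that penalty requires a fragmentation step, and you are measuring intact precursors. No HCD optimum enters your peak areas or their scatter. So use the pilot as planned: prepare independent vials, estimate the standard deviation of recovery, and calculate the replicates for the smallest loss that matters to you.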